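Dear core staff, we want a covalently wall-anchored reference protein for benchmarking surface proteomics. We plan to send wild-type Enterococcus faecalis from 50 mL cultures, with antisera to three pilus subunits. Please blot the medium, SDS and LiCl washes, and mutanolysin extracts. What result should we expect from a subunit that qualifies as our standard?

Dear colleagues, your selection rests on a bulk fraction, and bulk measurements count what rests on a structure together with what is integrated into it. Flow cytometry of an epithelial sheet, for example, includes stray cells lying on top. Our digest would similarly include pilin merely caught in the wall, so you could end up benchmarking against an unanchored protein.

Expect a good candidate mainly in the digest, but that won't qualify it. A subunit can be confined to that fraction even in sortase-null enterococci, so it shows only tight association. Please also send a strain lacking both sortases, and the medium from each culture. We will load equal cell equivalents and look for a shift into medium or washes. To certify the bond directly, we would then seek the peptidoglycan-linked peptide by mass spectrometry.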